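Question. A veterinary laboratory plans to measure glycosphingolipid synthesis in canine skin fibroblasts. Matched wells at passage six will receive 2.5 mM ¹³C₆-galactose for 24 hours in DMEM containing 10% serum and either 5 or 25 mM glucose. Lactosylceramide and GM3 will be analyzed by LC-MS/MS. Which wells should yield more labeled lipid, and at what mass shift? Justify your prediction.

Model answer. The wells receive equal tracer but unequal nutritional support. Providing the input under study does not guarantee an output, because cells draw on other ingredients to do the work. For instance, fully stimulated mouse B cells switch less to IgE antibody after short spells without serum, which supplies hormones that help the process.

Here galactose is the input and glucose the background support. Dilution alone predicts better labeling at 5 mM, but labeled product depends on synthesis rate as well as precursor enrichment. If synthesis slows enough, those wells will understate the cells' capacity.

Which effect wins has to be learned by experiment. Human fibroblasts reportedly label much better at 25 mM than with little or no glucose, probably because glucose provides energy and building materials. The observation is qualitative, so the same outcome in dog cells is a tentative prediction.

The likely shift is M+12. Cells convert labeled UDP-galactose into UDP-glucose, and in human fibroblasts over 70% of labeled lactosylceramide and GM3 carries two labeled hexoses despite high glucose. The laboratory should monitor M+6 and M+12, add glucose-free pilot wells, and compare both labeled fraction and amount per milligram of protein, keeping 25 mM unless less proves better.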